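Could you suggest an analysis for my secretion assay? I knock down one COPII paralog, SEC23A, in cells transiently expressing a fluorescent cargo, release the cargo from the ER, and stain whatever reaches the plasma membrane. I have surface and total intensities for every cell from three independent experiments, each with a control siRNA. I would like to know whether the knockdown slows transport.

Report transport separately by expression level, and keep the bright cells. SEC23B probably covers modest loads, so inhibition may be roughly 10% in ordinary expressers but 30% in bright ones. Capping expression or averaging across levels can hide that.

Within each experiment, call the top fifth of control total fluorescence high, split the remainder into low and medium, and apply those boundaries to both conditions. Compare median background-corrected surface/total ratios within each class, naming high as your main comparison beforehand. Those percentages rest on limited evidence, so plot transport against expression yourself.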